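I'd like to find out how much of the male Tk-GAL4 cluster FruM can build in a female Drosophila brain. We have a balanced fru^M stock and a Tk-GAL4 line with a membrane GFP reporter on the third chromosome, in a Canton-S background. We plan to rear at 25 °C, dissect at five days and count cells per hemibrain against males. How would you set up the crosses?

Your females will get the allele you care about from one parent, and whatever sits at that locus from the other. When an allele acts dominantly, it is easy to leave its partner to chance. But having an effect in one copy doesn't guarantee having the whole effect, and what you measure belongs to the pair.

Here your reporter line would supply wild-type fru. Males have about five to six of these neurons per hemibrain, and you should expect fewer in fru^M/+ daughters, so you would credit FruM with less than it can do. The same single copy of fru^M over the fru^4-40 deficiency gives the full male number. Nobody knows why, since both kinds of female have one FruM-producing copy.

So put fru^4-40 into the reporter stock first. Because fru is also on the third chromosome, you will need to recombine the deficiency with your GFP insertion. Then cross to fru^M and take fru^M/fru^4-40 daughters as the test group. Alongside them, count females lacking fru^M and three kinds of male: +/+, +/fru^4-40 and fru^M/fru^4-40. If you need sparser labeling, use Otd-nls:FLPo with a FLP-dependent reporter, because fru^FLP is hypomorphic and would change the genotype under test. Should you also collect fru^M/+ females, report them as a separate group.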